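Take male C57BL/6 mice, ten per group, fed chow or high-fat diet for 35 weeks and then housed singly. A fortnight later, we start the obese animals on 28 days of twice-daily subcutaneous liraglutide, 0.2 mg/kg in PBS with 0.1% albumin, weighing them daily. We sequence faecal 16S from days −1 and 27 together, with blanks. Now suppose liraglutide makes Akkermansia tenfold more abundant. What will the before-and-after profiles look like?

Sequencing 16S measures each taxon's share of the reads, so when one expands, the others are squeezed in proportion. Sampling each mouse twice lets us use it as its own baseline, and sequencing both days together avoids a difference between runs.

We might wonder whether 56 injections and daily handling would shift the community by themselves. To obscure the result, they would have to move Akkermansia by something approaching tenfold. A little subcutaneous PBS and albumin gives gut bacteria essentially nothing to feed on, and handling effects should be modest beside that change in mice long settled on their diet, although we would need a vehicle group to measure them.

We therefore expect a clear rise in Akkermansia, and in its phylum Verrucomicrobia, in most or all treated mice by day 27. If it starts at 0.5% of reads, for example, it will reach roughly 5%, with the other taxa together giving up that share. The size of the rise will vary among mice, but the paired profiles should show it plainly.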